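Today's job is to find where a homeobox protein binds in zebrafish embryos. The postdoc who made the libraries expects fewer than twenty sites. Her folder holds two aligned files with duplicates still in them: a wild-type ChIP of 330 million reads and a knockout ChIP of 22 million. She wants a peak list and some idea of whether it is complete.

That is a fifteenfold depth gap. Leaving it to MACS2's scaling could halve my list, so I need to sample the reads myself. Five random draws at a fraction of 0.08 give about 26 million each, and I'll call each against the knockout at q = 0.05. For her completeness question, I'll loosen the calls to `-p 0.001 --scale-to large`, run irreproducible discovery rate analysis on every pair, and compare the consistent survivors at 0.01 with my strict calls. This approach has had little testing, so an all-reads run will show me whether it helped.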